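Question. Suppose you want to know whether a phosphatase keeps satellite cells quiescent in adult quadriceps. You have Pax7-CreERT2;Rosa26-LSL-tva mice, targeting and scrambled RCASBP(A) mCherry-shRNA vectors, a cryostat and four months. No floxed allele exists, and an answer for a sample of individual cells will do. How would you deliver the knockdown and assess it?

Model answer. The available method is best suited to one cell state, while the question concerns the opposite state. Such mismatches invite us to abandon the method or force the cells to change. But a disfavored event may still happen often enough to supply a sample.

RCAS prefers cycling cells. Rejecting it would forfeit the experiment, and injuring the quadriceps would activate controls too, making the phosphatase look unimportant.

Neither may be necessary, because repeated tail-vein injection of concentrated RCAS can transduce enough satellite cells in intact muscle. An incomplete dependence on mitosis may explain this. Results differ between laboratories, so begin by measuring what fraction of Pax7+ cells becomes labeled, including mice without TVA and giving EdU during dosing.

If the yield is adequate, inject on the third, fourth and fifth days after tamoxifen, and harvest three weeks later. Fix immediately, and image mCherry and laminin with Pax7 or MyoD. Labeled single cells in controls should be over 95% Pax7+ and under 5% MyoD+. A larger MyoD+ fraction and more labeled fibers per labeled single cell would indicate that the transduced cells have left quiescence.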